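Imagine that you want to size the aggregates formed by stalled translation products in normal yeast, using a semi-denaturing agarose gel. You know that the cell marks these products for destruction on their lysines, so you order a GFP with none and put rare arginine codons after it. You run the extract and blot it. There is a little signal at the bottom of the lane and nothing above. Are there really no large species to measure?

You cannot tell yet. Removing lysines permits Rqc2's alanine-threonine tailing, but GFP accumulates poorly without them, and tailed chains need not give visible aggregates. Changing gels will not restore missing protein. Choose a carrier that tolerates the substitutions. Use lysine-free, HA-tagged Protein A ZZ, followed without a stop by a hammerhead ribozyme and in-frame GFP, so that ribosomes stall on cleaved mRNA. Keep that pairing, because each part's contribution is unresolved. Check that stop-codon controls are similarly abundant with and without lysines, and confirm aggregates by ordinary western before moving to agarose.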